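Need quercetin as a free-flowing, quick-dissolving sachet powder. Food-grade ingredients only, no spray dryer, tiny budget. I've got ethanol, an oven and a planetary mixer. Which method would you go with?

I'd wet granulate the quercetin onto a soluble carrier with lecithin as a wetting agent. That gives granules that disperse quickly into a cloudy yellow drink. A clear solution isn't realistic at normal doses, because water dissolves only a few milligrams of quercetin per litre, and dissolving it all in ethanol first would take an impractical volume.

For a 500 g trial, giving 250 mg per 5 g sachet:

1. Blend 25 g of the finest quercetin you can buy with 305 g of caster sugar for five minutes to break up clumps. Mix in 150 g of maltodextrin and 10 g of citric acid, which helps flavour and stability.
2. Disperse 7.5 g of sunflower lecithin in about 40 mL of 70% food-grade ethanol.
3. Drizzle this in at low speed, adding more liquid only until a squeezed handful holds together but crumbles easily. Maltodextrin turns sticky suddenly, so practise on 50 g first.
4. Press through a 1 mm sieve and spread thinly on trays.
5. Air dry until the ethanol has evaporated, then finish at 40 to 45 °C to constant weight. Ethanol vapour can ignite in an ordinary oven or mixer motor, so ventilate well and do the wet mixing by hand unless your mixer is solvent rated.
6. Sieve again, blend in 2.5 g of food-grade silica and seal in foil sachets.

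Stir one sachet into 200 mL of cold water, aiming for even dispersion within 30 seconds. If powder floats, raise the lecithin to 2%. If granules linger, use less liquid or a finer sieve. If the quercetin settles too quickly, dry blend in about 100 mg of xanthan gum per sachet.

If you need more quercetin truly dissolved, knead it with about four times its weight of beta-cyclodextrin in aqueous ethanol, though the gain is modest and food limits may cap your dose. If absorption is the goal, buy a ready-made quercetin phospholipid powder and dry blend it.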